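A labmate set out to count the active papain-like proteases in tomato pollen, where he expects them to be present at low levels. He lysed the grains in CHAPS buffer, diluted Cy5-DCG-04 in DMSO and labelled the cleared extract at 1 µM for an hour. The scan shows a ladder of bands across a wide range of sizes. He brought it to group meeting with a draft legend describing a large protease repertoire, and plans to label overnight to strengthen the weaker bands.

Diluting the stock and counting bands is the usual routine, but it leaves the probe as an ethyl ester, which can react with many proteins besides cysteine proteases. In a detergent extract with few targets, most of that ladder could be background, and overnight labelling may make it worse. The ester is useful for entering cells, which this experiment does not require.

The most valuable change is to hydrolyse the probe before it meets the extract. The resulting acid is probably more selective because its carboxylate helps seat it in the active site, as happens with E-64.

He should dilute 2 µl of 1 mM DMSO stock with 16 µl water, then add 2 µl of 100 mM NaOH. The tube should stand in a dark drawer for one hour at room temperature and be used straight away, since further time in base can degrade the probe.

While waiting, he should buffer the pollen extract to pH 5.5 with 50 mM sodium acetate and add 2 mM DTT. Of four identical 50 µl samples, two get 10 µM ALLN for 30 minutes. One sample with ALLN and one without then receive 0.5 µl of hydrolysed probe, giving 1 µM and a harmless 0.1 mM of carried-over NaOH. The other two receive 1 µM untreated probe. All four incubate for an hour in the dark at room temperature, are heated in reducing SDS sample buffer, and are run and scanned together at equal loads.

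The legend should count only bands that ALLN suppresses. The acid ought to keep these and reduce the others, although the evidence is slim and pollen enzymes may differ, which is why both forms belong on the gel. If the real bands are weak, he should compare labelling times for the best signal over background. If hydrolysis abolishes them, he should verify by mass spectrometry that the probe has lost 28 Da and is otherwise intact.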